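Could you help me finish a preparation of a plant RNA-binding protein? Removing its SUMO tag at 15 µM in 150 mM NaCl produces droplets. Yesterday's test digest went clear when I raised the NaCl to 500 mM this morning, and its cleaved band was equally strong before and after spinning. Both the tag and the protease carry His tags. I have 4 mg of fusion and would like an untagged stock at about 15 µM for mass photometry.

Go ahead with high salt and a spin. That approach fails when condensates survive the salt and end up in the discarded pellet. Yeast Edc3 and Pat1 behave that way, resisting glycerol too and condensing below 1 µM, so they call for arginine, added early while less is needed. Your digest, however, cleared in 500 mM NaCl even after a night, and the protein stayed in the supernatant. Salt demonstrably works here, so you have no need for an arginine screen.

1. Prepare your usual buffer with 500 mM NaCl, keeping the pH and reducing agent as they were in the test.
2. Digest the fusion at 15 µM under the conditions you have already used, and confirm cleavage on a gel.
3. Bring the digest to 500 mM NaCl once cutting is complete. Mix gently and check that it clears.
4. Save a small sample and centrifuge the rest. Run equal volumes of unspun sample and supernatant, and divide the supernatant's cleaved band by the unspun one. Expect a value close to 1, as in your test.
5. Pass the supernatant over nickel resin in the high-salt buffer, with about 20 mM imidazole, to capture the tag, protease and uncut fusion. Collect the flow-through and a short wash.
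6. Polish by size exclusion, still in 500 mM NaCl, since returning to low salt would bring the droplets back. Keep the fractions until a gel shows where the protein is.
7. Pool the peak, concentrate to about 15 µM, spin briefly and measure the concentration of the supernatant.
8. Run mass photometry the same day. Dilute to the low nanomolar range just before recording, and use the same final buffer for the blank and calibrants.

Check the mass distribution for aggregates as you normally would, and report the salt concentration with the oligomeric state.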